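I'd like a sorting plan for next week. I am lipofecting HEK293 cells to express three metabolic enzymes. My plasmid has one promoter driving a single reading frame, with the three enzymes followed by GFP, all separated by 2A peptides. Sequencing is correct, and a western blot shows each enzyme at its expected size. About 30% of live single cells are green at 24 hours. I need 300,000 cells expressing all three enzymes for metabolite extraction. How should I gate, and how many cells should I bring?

A single marker becomes unreliable when genes arrive on separate plasmids, because a cell can express one plasmid while failing to express another. Your enzymes and GFP share one plasmid and one reading frame, with GFP translated last. A green cell has therefore translated the enzymes too, and an ordinary GFP sort is appropriate. You need no additional reporters or co-expression correction.

1. Transfect under the conditions you already use. Include a mock-transfected well that receives the same reagent and handling.
2. At 24 hours, detach the cells gently, resuspend them in cold sorting buffer and pass them through a strainer. Add a viability dye that is well separated from GFP.
3. Exclude debris by scatter, doublets by pulse area against height, and dead cells by the dye. Run single-color controls if the two channels need compensation.
4. Set the GFP threshold just above the mock-transfected population, and keep it the same across replicates.
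5. Collect the live, single, GFP-positive cells. Sort mock-transfected cells through the same instrument as well, since sorting itself can disturb metabolites.
6. Reanalyze a small aliquot for purity, count the recovered cells, and extract all samples promptly with the same timing.

To size the preparation, use:

Live single cells needed = target number / (GFP-positive fraction × recovery).

At 30% positive, one million cells contain your 300,000. If you allow for losing half during sorting and washing, bring about two million live single cells per replicate. That recovery is a planning allowance, so replace it with your facility's usual figure.

Report the GFP-positive percentage as the fraction detectably expressing the construct, and normalize metabolites to the recovered cell count. The enzymes may accumulate to different levels, but that does not alter the gate, and your blot already supports their production as separate proteins.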